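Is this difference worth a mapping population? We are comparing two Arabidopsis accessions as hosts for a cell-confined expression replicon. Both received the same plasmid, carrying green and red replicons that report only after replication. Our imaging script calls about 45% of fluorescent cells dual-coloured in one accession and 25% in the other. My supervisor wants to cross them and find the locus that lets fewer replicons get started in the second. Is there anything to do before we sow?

You could spend a year mapping a difference in founder number that does not exist. With equal colour shares, your percentages imply means of about 1.9 and 1.0. Yet an unchanged mean of 1.9 also gives roughly 25% doubles if one colour supplies only a sixth of founders. A common plasmid ensures matched delivery, but founding can be lopsided and can vary between repeats.

Have the script return green-only (G), red-only (R) and dual (B) counts for every plant. Compute λg = ln(1 + B/R) and λr = ln(1 + B/G), then the founder mean λ = λg + λr and green share p = λg/λ. Compare both quantities between accessions, bootstrapping whole plants. Score enough cells to populate the rarer single-colour class, which limits precision.

If only p differs, your phenotype is colour balance. If λ differs, check co-delivery with non-replicating reporters and try a tenfold dose range before crossing, since one accession might simply receive less DNA. Those checks also help test the model, which assumes independent Poisson founders.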